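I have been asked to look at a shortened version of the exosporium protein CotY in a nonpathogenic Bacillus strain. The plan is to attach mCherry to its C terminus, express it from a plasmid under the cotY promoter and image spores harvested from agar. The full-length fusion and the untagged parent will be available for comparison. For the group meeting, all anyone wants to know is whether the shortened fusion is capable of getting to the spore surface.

The word that matters here is "capable." I need convincing examples of the fusion on spores, and I do not need to estimate how common they are.

A plasmid would worry me if I had to give a percentage. Plasmid-borne exosporium fusions in Bacillus leave some spores dark, often quite a few, even when nearly all still carry the resistance marker. The cause is unknown, and the dark spores can pass for natural variation. For that job I would integrate one chromosomal copy and count labeled spores directly. But a spore with a fluorescent surface shows that the fusion can get there, regardless of what the other spores look like. The plasmid's brighter signal helps, and its pattern usually resembles that of a single copy.

First, I will keep the native ribosome binding site along with the cotY promoter, because exchanging these between related proteins can change where a fusion appears.

Second, I will sporulate the shortened fusion strain, the full-length fusion strain and the untagged parent side by side, then harvest and wash them in the same way.

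Third, I will locate free spores in brightfield and photograph their fluorescence at identical settings. The parent will show how much glow comes from the spores themselves, and the full-length fusion will show what surface labeling looks like.

Fourth, I will search several fields for rings or caps clearly above background and confirm them in an independent preparation.

Finally, I will limit the claim to localization. A fusion can sit alongside the native protein without being able to replace it, and showing replacement would require a deletion mutant with the untagged gene as a control.

I will go ahead with the plasmid and take reproducible surface labeling as evidence that the shortened fusion can reach the surface.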